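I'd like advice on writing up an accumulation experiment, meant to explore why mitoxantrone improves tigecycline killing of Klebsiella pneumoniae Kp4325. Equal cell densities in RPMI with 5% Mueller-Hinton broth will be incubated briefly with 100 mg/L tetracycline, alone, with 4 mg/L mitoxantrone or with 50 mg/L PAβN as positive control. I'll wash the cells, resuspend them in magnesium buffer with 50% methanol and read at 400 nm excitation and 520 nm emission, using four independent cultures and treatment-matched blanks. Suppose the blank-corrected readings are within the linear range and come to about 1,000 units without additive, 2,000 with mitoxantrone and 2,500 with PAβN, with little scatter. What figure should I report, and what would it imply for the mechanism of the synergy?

If this result turned out to be misleading, I'd first look for something that changes the fluorescence per tetracycline molecule, because blanks only remove additive background. Mitoxantrone is strongly coloured, but it absorbs mainly at about 610 and 660 nm and emits in the far red. At roughly 9 μM before washing, and much less afterwards, it should absorb very little at your wavelengths. Any such filtering would also lower the reading, so it couldn't create a doubling. The shared magnesium and methanol buffer further evens out the environment in which tetracycline fluoresces.

The washes are another step the blanks can't assess, since drug can leak out or remain on the cell surface. To explain your result, mitoxantrone would have to double that retention without increasing entry. As a cation, it seems more likely to compete for surface sites than to create them, so I'd consider this unlikely with prompt, identical washes.

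Finally, tetracycline might behave differently from tigecycline. They share a scaffold and broadly similar entry routes, and both are substrates of AcrAB, so a general change in permeability or efflux should affect both. Tetracycline needn't show synergistic killing to report that change. Tetracycline-specific pumps could alter the magnitude, however, so the exact ratio shouldn't be transferred to tigecycline.

I'd report that mitoxantrone increased cell-associated tetracycline fluorescence about 2.0-fold, a 100% increase, compared with 2.5-fold for PAβN, giving the spread of the four within-culture ratios. This indicates roughly doubled tetracycline accumulation and supports increased antibiotic accumulation as a contributor to the tigecycline synergy. It doesn't distinguish greater entry from reduced efflux, and resemblance to PAβN can't settle that, because PAβN can also permeabilise the outer membrane. A claim about tigecycline's own accumulation would need direct measurement, for example by LC-MS at the synergistic concentrations.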